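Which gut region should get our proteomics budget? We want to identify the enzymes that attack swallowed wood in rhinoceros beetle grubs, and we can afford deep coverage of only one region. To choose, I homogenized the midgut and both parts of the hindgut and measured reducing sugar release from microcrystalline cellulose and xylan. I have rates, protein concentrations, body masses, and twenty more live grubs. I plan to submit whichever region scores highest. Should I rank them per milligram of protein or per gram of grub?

**Best answer:** Use body mass, but first measure the contents apart from the walls, or you could spend the budget on the wrong region.

Wood in the midgut is enclosed by the peritrophic membrane. Enzymes that stay with the epithelium probably handle soluble fragments, yet your homogenates count them as attacking wood. They can make up most of the midgut's activity, while hindgut activity is mostly luminal. That is enough to reverse a ranking, and neither denominator corrects it.

1. Weigh the grubs and separate the midgut, anterior hindgut, and posterior hindgut. Pool two animals if needed.
2. Put each segment in its own dish with about 100 µL of cold buffer at its luminal pH, scaling up for large guts.
3. Slit it lengthwise, including the peritrophic membrane, and rinse gently without scraping.
4. Collect the fluid and every particle in one tube and the wall in another. Only now sonicate or bead beat.
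5. Spin at 20,000 × g for 10 minutes at 4°C and save the supernatant.
6. Wash the pellet with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and spin again. Particles may hold half a compartment's luminal activity.
7. Assay both extracts at the region's pH against matching blanks.
8. For each, calculate (µmol reducing sugar per minute) × (extract volume / assayed volume) / (pooled body mass in grams). Add the two extracts, then the two hindgut parts.
9. Process intact segments from extra grubs. If lumen plus wall falls well short of them, look for handling losses.

Choose by comparing luminal totals within replicates, and submit that region's contents, particles included. Report walls and individual compartments too, since a hindgut lead may appear only after summing.

Support for such reversals is limited, and some insects carry most midgut cellulase in the lumen, so check your own luminal shares. These assays also say nothing about lignin breakdown.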